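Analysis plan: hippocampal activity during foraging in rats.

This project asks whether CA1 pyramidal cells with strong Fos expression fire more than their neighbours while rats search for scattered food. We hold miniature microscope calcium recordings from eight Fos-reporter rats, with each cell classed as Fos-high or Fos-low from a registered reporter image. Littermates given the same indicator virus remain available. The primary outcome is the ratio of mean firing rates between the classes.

We will measure fluorescence per spike in each class before estimating that ratio. In mouse CA1 slices, Fos-induced pyramidal cells respond to a given number of spikes with smaller transients than non-induced cells, although their kinetics and intrinsic electrical properties are similar. If rats share this property, common inference settings will undercount Fos-high spikes however many cells we record. Support is confined to young mice of one reporter line, and no transferable correction exists, so we will establish both direction and size ourselves.

1. In slices from the littermates, we will image neighbouring induced and non-induced cells during current-clamp recording.
2. We will evoke known numbers of spikes, including bursts, and compare peak ΔF/F, integrated ΔF/F and decay at every count.
3. We will define g as integrated signal per spike in Fos-high cells divided by that in Fos-low cells.
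4. Provided responses are roughly linear, the primary outcome will be R/g, where R is the high-to-low ratio of integrated ΔF/F per second during foraging. Uncertainty in both terms will be propagated across rats. If g depends on spike count, we will give a range.
5. We will bring the calibration traces to in vivo noise levels, run our inference software, and compare the fraction of spikes recovered in each class, since thresholds may discard more of the smaller transients.

Transient rate, amplitude, duration and integral will be tabulated separately, because counting events would miss a difference in their length.

Should calibration fail, our reading will be explicitly conditional on rats resembling mice. Equal signals would then suggest more firing, or a different pattern, in Fos-high cells. A larger Fos-high signal would probably understate the difference, and a smaller one would be inconclusive. Distinguishing spike number from pattern during foraging would require electrophysiology.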